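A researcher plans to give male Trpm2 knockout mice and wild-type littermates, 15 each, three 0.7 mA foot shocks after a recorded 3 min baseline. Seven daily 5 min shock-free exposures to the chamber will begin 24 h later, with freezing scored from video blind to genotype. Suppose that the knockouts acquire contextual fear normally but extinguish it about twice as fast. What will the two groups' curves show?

The informative detail is the recorded 3 min baseline, together with the start of the first shock-free session. Fear is being inferred from immobility, so a knockout that was simply more active or less anxious might freeze less without having learned anything faster. Such a trait should be present from the outset, however. Hyperactivity should appear as more movement in the baseline video, and a general reluctance to freeze should lower freezing at the first return to the chamber. Baseline freezing alone says little because it is near zero in most mice, but the first retrieval test has plenty of room to reveal a difference. Here acquisition is normal, so the groups begin with comparable conditioned freezing. A constant difference in activity is a poor explanation for a gap that opens only with repeated exposure, and it does not alter the prediction.

Both groups will therefore freeze very little before the shocks, increase their freezing similarly during conditioning, and show similarly high freezing early in the first exposure 24 h later. The knockouts may begin to drop below the wild types toward the end of that session, and their daily curve will then fall more steeply.

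As a rough illustration, suppose both start near 60% and decline toward a floor of 10%. If wild types lose half of their excess freezing every four days and knockouts every two, day 3 values would be about 45% and 35%, day 5 values about 35% and 23%, and day 7 values about 28% and 16%. The gap is widest around the middle to later sessions and narrows once the knockouts approach the floor.

In a repeated-measures analysis, this would appear as a genotype-by-session interaction. The curves share a starting point and then diverge, with knockouts reaching a given level of freezing after about half as much extinction training.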